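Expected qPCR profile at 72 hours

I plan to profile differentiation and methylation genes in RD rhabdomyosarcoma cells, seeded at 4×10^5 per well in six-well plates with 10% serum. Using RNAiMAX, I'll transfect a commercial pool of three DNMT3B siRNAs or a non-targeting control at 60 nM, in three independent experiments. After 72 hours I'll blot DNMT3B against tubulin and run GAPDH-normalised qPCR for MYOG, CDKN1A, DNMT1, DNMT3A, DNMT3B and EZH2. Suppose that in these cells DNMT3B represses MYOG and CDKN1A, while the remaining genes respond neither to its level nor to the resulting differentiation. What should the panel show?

An siRNA directs cleavage of transcripts that match it almost perfectly over about 19 nucleotides. Silencing DNMT1 or DNMT3A this way would require a shared target site, but the genes differ considerably at the nucleotide level and commercial pools are designed to avoid such matches. Cross-silencing is therefore unlikely, and the panel measures both transcripts directly. Seventy-two hours is normally enough for DNMT3B protein to decline and its targets to respond.

Relative to the non-targeting control, DNMT3B mRNA should fall substantially, with a weaker band against tubulin. MYOG and CDKN1A should rise, while DNMT1, DNMT3A and EZH2 should stay near a fold change of one.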